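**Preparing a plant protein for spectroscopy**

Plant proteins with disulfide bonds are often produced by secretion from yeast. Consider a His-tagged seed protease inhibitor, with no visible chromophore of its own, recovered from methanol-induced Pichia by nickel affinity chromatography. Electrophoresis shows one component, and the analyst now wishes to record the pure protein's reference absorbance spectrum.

Electrophoretic purity can conceal a tightly bound yellow pigment from the culture, which contributes a broad band near 400 nm. It resists imidazole, concentrated salt and Triton X-100. If this band appears, repeat the purification, washing the resin-bound protein with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) in buffer and then 30 without detergent before elution. The product should show no detectable absorbance from 350 to 500 nm. This treatment decolorizes nanobodies with little loss, but other families are untested, so compare yield and inhibitory activity with untreated material.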